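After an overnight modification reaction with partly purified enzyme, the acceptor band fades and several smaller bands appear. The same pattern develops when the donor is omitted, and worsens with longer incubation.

The likeliest cause is a protease carried over in the partly purified enzyme. Smaller bands that accumulate with time, even without donor, point to cleavage of the acceptor independent of the modification. Less likely sources are a protease in the acceptor stock or microbial growth during the overnight incubation.

To tell these apart, incubate acceptor alone, enzyme alone, acceptor with enzyme, and acceptor with boiled enzyme, all in freshly filtered buffer. Take samples at 0, 1 and 4 hours and overnight, heating each immediately in SDS sample buffer, since some proteases keep working in SDS. Loss only with unboiled enzyme implicates that preparation, and the enzyme-only lane shows which bands come from it. If the acceptor degrades alone, repurify it. If fresh buffer cures the problem, replace your old solutions and add 0.02% sodium azide to long incubations, provided the enzyme tolerates it.

For the next reaction, add an EDTA-free protease inhibitor cocktail and try 1 to 2 hours at about 25 °C with donor in excess. Follow product formation too, because the modification may finish well before much cleavage occurs. Include 1 to 2 mM EDTA only if your enzyme needs neither metal ions nor Mg-ATP, and check that the inhibitors leave it active, especially if it has a catalytic serine or cysteine. Adding more of the same enzyme preparation is unlikely to help, as you add protease in proportion.

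The lasting fix is another purification step, usually ion exchange or gel filtration. Test the fractions for both modification and acceptor degradation, and pool those with the best ratio, even at some cost in yield. For a His-tagged enzyme, a longer wash with 20 to 40 mM imidazole may be enough.

If the protease still follows your enzyme, use the shortest workable reaction and purify the intact acceptor immediately afterwards. Confirm the product by intact mass if you can, since a small clip can be mistaken for a modification shift on a gel.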